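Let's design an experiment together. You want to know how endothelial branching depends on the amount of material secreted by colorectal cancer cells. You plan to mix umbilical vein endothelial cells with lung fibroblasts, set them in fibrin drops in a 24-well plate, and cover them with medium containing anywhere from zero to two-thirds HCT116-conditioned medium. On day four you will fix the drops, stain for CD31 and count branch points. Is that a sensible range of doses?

Ask first what these vessels will have to do. If you were growing them for a week in a chip and then sending dextran through them, I would object to the top of that range. At one-half or more, chip networks take on extreme shapes and can't be counted on to perfuse. That is a descriptive finding, with no failure rate attached, but it would be enough for me to start you at one-third.

Now look at your endpoint. You fix a drop in a well and count its branches. At no stage does liquid need to pass along a lumen, and you aren't choosing a dose to carry into a chip. If the highest dose produces a wild-looking network, that is part of the response you set out to describe. Stopping at one-third would throw away half your range for no benefit.

So we do a conventional dose response. First, prepare one pooled batch of conditioned medium, clear it of cells, and keep some of the same starting medium that has never been on cells.

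Second, make up zero, one-third, one-half and two-thirds mixtures, with the endothelial supplements at the same final concentrations in all of them. Make matching mixtures with the unconditioned medium, because you are also changing the serum and the base medium as you go up.

Third, cast replicate drops with equal volumes and cell densities, spread the treatments across the plate, and feed everything on one schedule.

Fourth, fix and stain on day four, and image the same depth in each drop. Have the files coded before you count branch points per unit volume.

Finally, average the fields within each drop, repeat with independent cell preparations, and plot each dose beside its matched control. Your range suits your question, so run all of it, including two-thirds.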